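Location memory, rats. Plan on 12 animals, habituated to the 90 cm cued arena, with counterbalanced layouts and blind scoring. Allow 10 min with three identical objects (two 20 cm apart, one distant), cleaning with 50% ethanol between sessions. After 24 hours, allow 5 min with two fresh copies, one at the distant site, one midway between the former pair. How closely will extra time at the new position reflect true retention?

From the rat's side, the sample session takes place in a familiar arena, so it can spend its ten minutes on the objects and their relation to the cues. A day later, it finds one object where it expects one, and another 10 cm from either of two remembered positions. Noticing that mismatch should draw extra investigation, especially in the first minute or two, before the new arrangement becomes familiar.

The main question is whether 10 cm is enough. A rat that remembers only that there were objects over on that side may treat the middle one as familiar, despite retaining something. However, the shift is about half a body length, and the rat has inspected both positions closely with stable cues available. That is demanding but within a normal rat's ability, so I would expect a modest preference. Some of it may come from noticing that two objects have become one, which still requires memory of the layout.

Could the rat show a preference without remembering? Scent marks or a favoured side would have to point consistently to the new position. Fresh copies, cleaning and counterbalanced layouts make that unlikely, provided the ethanol has dried and both test objects are equally far from the wall. Release the rat at an equal distance from both.

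Extra time at the new position should therefore be a reasonable group-level index of 24-hour memory for this fine spatial arrangement, though it is not a proportional measure of how much each rat retained. Use novel minus familiar time divided by total object exploration, compare it with zero, and keep minute-by-minute scores. With 12 rats, expect noisy individual values around a positive mean. A reliable preference supports retention, while a null result would need a wider-separation condition to distinguish imprecise memory from forgetting.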